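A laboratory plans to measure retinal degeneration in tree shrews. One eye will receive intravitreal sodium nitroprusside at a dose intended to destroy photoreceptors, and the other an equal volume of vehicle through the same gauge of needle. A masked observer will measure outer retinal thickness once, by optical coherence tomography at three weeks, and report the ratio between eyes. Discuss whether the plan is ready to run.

Model answer: Needle injury is unlikely to be mistaken for drug action, since both eyes are injected alike.

The weaker point is that test and control share one animal. If a supposedly local treatment acts at a distance, the control shifts in the same direction as the test, and the contrast narrows. Here the vehicle eye is the denominator, so any thinning in it pushes the ratio towards one, and an effective dose could be judged inadequate.

There are specific grounds for concern. Limited evidence in ground squirrels shows that damaging doses of nitroprusside can injure the opposite, vehicle-injected eye, by an unknown mechanism. In tree shrews this is only a suspicion, but a single ratio cannot test it, so the plan needs amending.

The laboratory should randomize some age-matched animals to vehicle in both eyes, and take registered volume scans of all eyes before injection and at follow-up. Each eye's loss is 1 − follow-up thickness/baseline thickness, and the drug effect is mean loss in treated eyes minus that in control animals. Fellow eyes should be compared with those controls too, and inspected individually for patchy lesions. If the effect stays local, they should show no excess thinning or band disruption.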